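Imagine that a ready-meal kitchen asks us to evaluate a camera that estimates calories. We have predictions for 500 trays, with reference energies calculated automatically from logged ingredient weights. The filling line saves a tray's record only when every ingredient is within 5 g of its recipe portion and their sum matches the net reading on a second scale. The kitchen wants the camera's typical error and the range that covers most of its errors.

When can a reference built from ingredients mislead us? It happens when a grossly wrong weight gets into the record, say kilograms of oil on a single plate. That entry inflates the calculated calories, and a few like it can make a good camera look erratic. With such records, we would repair what the evidence allowed and show scores from before and after.

Look at how these records were saved, however. Every ingredient had to match its recipe portion, and the sum had to agree with a separate weighing. A wildly wrong weight could not have entered this dataset. We can use the references as they stand, and one evaluation is enough.

For each tray, let d be predicted minus reference energy. Average the absolute values of d to get the typical error. Divide that by the mean reference and multiply by 100 for a percentage. Then calculate mean(d) ± 1.96 × SD(d), and plot d against the average of prediction and reference to see whether the spread changes with meal size. If those limits are wide, tell the kitchen that the camera is imprecise.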